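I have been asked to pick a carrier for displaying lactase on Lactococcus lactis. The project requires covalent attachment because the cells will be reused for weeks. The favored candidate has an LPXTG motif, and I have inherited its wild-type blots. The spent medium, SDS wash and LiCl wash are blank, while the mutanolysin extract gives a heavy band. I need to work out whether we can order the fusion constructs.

Such blots arise whenever a protein stays put until the wall is digested, whether it is bonded, tightly stuck or trapped. Even cells without sortases can give them. So far, then, I only know that our carrier is tightly wall-associated. Before ordering, I will fractionate a sorting-motif mutant beside the wild type, loading equal cell equivalents. If the mutation moves signal into the medium or washes, I can recommend the carrier as showing motif-dependent anchoring. If nothing moves, I will need chemical evidence, such as the peptidoglycan-linked peptide identified by mass spectrometry.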